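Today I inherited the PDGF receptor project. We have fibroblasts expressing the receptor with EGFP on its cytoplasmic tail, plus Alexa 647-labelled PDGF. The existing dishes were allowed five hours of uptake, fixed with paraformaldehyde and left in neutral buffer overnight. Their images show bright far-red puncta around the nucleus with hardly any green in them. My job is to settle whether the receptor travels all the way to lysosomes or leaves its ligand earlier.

Most people would start by calculating overlap between the channels and taking a low score as separation. That assumes I could see the receptor if it were there. EGFP's fluorescent fraction is about 1/(1 + 10^(6 − pH)), which gives 9% at pH 5, while Alexa 647 keeps shining. Even a tail tag can meet acid once sorted into intraluminal vesicles.

It is tempting to think that fixation and a night in buffer dealt with this. Yet GFP can remain hidden after both, so the essential thing is to open the membranes at neutral pH and look again.

1. I will pulse fresh cells with fixable dextran for one hour, chase for six, and repeat the PDGF uptake. I will also prepare untransfected dishes and dishes without PDGF.
2. I will fix duplicates in 4% paraformaldehyde for 15 minutes.
3. One of each pair gets 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, then LAMP-1 staining. Its partner stays unpermeabilized.
4. I will image everything in neutral buffer, locking acquisition and display settings.
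5. I will compare background-subtracted green intensity inside dextran-positive structures. Switching to LAMP-1 outlines would bring in late endosomes and could fake a recovery.

Green that appears with saponin means the tag arrived and was concealed. The dishes without PDGF will tell me whether ligand sent it there.

If those structures stay dark, the tag could have been digested, which detergent cannot reverse. I will try a receptor antibody and lysosomal protease inhibitors before arguing for separation, and write "not detected in permeabilized cells". I will also blot total receptor across 24 hours. A decline would support degradation, but a flat line would leave delivery possible.

The basis for this unmasking is slim, and leftover acidity is only a plausible explanation. My paired dishes will show whether it happens in these fibroblasts.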